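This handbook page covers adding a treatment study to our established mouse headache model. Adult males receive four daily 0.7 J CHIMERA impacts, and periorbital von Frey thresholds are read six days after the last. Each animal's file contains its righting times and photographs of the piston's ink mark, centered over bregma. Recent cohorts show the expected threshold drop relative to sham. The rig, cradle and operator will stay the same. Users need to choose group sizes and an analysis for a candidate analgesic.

Use the existing cohort data to size the study, and run the standard protocol unchanged. Borrowing an effect becomes unsafe when the impact site differs, since hits about 5 mm ahead of bregma can delay righting as usual while leaving facial thresholds near sham. Here the marks are over bregma and the same setup already produces allodynia, so no additional site pilot is needed.

1. Take the sham mean, injured mean and pooled standard deviation (SD) from recent cohorts. These describe the conditions under which the drug will be tested.
2. Choose the smallest worthwhile improvement, Δ, such as half the injury-induced drop. Planning for complete reversal would leave too few animals to detect a useful partial effect.
3. Start with n = 16 × SD²/Δ² per group, which approximates 80% power at a two-sided 5% level. Refine it in power software and allow for losses, because the shortcut runs slightly low for small groups.
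4. Randomize mice to sham or injury and to vehicle or drug. Treated shams help reveal sedation or a general reduction in responsiveness.
5. Deliver the impacts with the usual positioning and records, and give shams matching anesthesia. Consistency keeps the historical estimates applicable.
6. Habituate the mice, then test on day six at a fixed interval after dosing, with the tester blinded. Stress, drug timing and expectation can each shift the readings.
7. Score grimace around day five and collect trigeminal ganglia for Egr1 around day seven. These support the phenotype independently of the filaments.
8. Fit threshold = baseline + injury + drug + injury × drug, with the mouse as the unit. Report drug minus vehicle among injured mice with its confidence interval, because that contrast answers the treatment question. Also report the injury effect among vehicle mice to show that there was allodynia to treat.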